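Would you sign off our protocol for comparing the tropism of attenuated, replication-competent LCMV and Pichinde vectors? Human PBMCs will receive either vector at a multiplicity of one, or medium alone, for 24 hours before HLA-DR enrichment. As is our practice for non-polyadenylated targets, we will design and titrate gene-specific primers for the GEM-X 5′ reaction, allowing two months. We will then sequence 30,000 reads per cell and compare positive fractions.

I would remove one stage first. You are modifying an assay because its design implies that it will miss your target, before seeing whether it does. A primer's intended binding site needn't be its only one, so such repairs can address a failure that never occurs.

Your two months assume that oligo-dT needs a poly(A) tail to recover these RNAs, and that greatly understates what it captures. Separate primer sets could also differ in efficiency, adding a technical difference that you might read as tropism.

Both vectors are readily detected with the kit as sold, each in roughly a third of monocytes under your conditions. The explanation may be internal priming, though it remains open. Absolute sensitivity is unknown, and there is no direct evidence that specific primers improve it in droplets.

Run the supplied oligo-dT at your planned depth. Add each vector's NP, GP, L, Z and transgene coding sequences to the human reference as annotated genes, and align the medium controls as well. Check that those are negative, that signal is concentrated in monocytes and dendritic cells, and that empty droplets carry little. Revive the primer project only if detection stays poor despite independent evidence of infection, such as reporter flow cytometry.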